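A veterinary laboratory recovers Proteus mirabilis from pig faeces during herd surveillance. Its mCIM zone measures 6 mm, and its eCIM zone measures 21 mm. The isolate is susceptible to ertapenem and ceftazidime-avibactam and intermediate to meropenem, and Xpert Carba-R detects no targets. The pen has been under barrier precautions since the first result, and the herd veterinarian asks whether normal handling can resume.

**1. What would a quick all-clear get wrong?**

It could miss a real metallo-β-lactamase (MBL). IMP-27 producers can show this susceptibility pattern, and Xpert Carba-R misses that variant despite listing IMP. Record both zones, mark the carbapenemase and its class as unconfirmed, and keep precautions until inhibitor tests or sequencing are complete.

**2. Why not simply report an MBL from the zones?**

The mCIM uses about 500 times the cell density of broth microdilution, so even a weak serine enzyme may use up the meropenem. EDTA plus meropenem may also hold back susceptible cells and enlarge the zone without inhibiting any enzyme. This mechanism is inferred, and nobody knows how often it misleads. MICs and PCR are the first checks, but here they leave both explanations open.

**3. Which bench work separates the two?**

Include known serine and MBL producers throughout, because these follow-up tests lack validated cutoffs.

Most importantly, repeat the mCIM using imipenem and imipenem-relebactam disks. A zone restored by relebactam points to a serine enzyme, whereas an MBL should be unaffected.

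Next, examine EDTA without growth. Hold a 10 µL loopful and a meropenem disk in 400 µL water for two hours, with and without 50 mM EDTA, then plate the disks normally. Compare with the controls and disregard the 5 mm rule, since this much EDTA probably inhibits the indicator.

Set EDTA and meropenem disks close together on a lawn of the Proteus. Lack of synergy weighs against an MBL.

Run the mCIM on twofold inoculum dilutions, and measure MICs from 5 × 10^5 to 10^8 CFU/mL. Activity lost within a few dilutions suggests an inoculum effect, though real carbapenemases can show one too.

Finally, sequence the isolate if doubt remains. Look for IMP variants and off-panel genes such as GES or IMI, and check read depth for amplification of any chromosomal β-lactamase gene.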